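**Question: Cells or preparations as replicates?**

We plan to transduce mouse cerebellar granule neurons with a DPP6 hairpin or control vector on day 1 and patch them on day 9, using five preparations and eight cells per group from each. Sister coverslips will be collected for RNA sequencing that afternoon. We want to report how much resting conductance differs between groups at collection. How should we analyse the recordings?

**Best answer**

This resembles a familiar trap, in which a response is measured while still developing and mistaken for its final size. These neurons settle electrically at about two weeks, and recordings at days 8–10 understate what DPP6 knockdown eventually does. To judge a hairpin's full effect, you would wait until days 14–18.

That error requires a claim about the eventual effect, though, and yours concerns the afternoon of collection. The difference may well grow afterwards, but that cannot change what it was in the cultures you sequenced.

So record on day 9 as planned, alternating groups. Average the cells within each group and preparation, calculate the five paired differences, and report their mean and confidence interval as the day-9 effect.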